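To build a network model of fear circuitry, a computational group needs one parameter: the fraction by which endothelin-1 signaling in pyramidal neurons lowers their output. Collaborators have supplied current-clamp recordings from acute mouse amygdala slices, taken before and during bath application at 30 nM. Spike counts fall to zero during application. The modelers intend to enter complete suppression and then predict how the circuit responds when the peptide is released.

Write the measured firing ratio schematically as R = N × V, where N is the fraction spared by neuronal signaling and V the fraction spared by vascular disturbance. Slices contain contractile vessels, which endothelin-1 constricts at 1 nM and above, destabilizing recordings. V can then reach zero, so R = 0 fits any N. Recovering N requires V ≈ 1. Therefore, record again near 200 pM, an approximate limit to verify through unchanged vessels and 30 stable minutes. Enter 1 − R, corrected for vehicle drift, for that concentration only. Expect partial suppression.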